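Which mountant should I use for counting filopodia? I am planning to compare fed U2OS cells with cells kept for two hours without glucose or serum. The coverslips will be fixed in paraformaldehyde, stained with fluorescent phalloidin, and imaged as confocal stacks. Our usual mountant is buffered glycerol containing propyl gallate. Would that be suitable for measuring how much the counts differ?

Most people would reach for the lab's regular antifade, and here that is the right choice. Propyl gallate causes trouble when living U2OS cells receive it during starvation. It then increases filopodia number, which is why catalase is the reagent for testing whether that response needs ROS. Your cells will only meet it after fixation, when they can neither grow nor retract filopodia. The mountant therefore cannot alter the response you preserved. Mount both sets of coverslips in your usual mixture, image them with matching settings, and count.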